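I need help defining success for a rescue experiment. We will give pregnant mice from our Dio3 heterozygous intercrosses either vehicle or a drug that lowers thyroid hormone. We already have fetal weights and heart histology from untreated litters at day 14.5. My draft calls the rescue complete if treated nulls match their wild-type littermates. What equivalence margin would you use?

Fix the reference before choosing a margin. Wild types in these pregnancies may themselves be small or malformed, so nulls could match them without being rescued.

Add concurrent wild-type × wild-type matings to both treatment arms, using colony dams matched for age and parity. Within the vehicle arm, estimate null minus wild-type littermate, and wild-type littermate minus offspring of wild-type parents. Their sum is the deficit to correct, and your margin should be a small fraction of it. Judge treated nulls against vehicle-treated offspring of wild-type parents, counting dams as replicates.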